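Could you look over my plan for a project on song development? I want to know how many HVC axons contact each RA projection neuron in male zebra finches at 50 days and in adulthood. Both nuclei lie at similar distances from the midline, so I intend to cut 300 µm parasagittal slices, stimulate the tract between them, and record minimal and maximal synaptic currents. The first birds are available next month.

Change the cutting plane first. The positions of the nuclei do not tell you where their axons travel, and a straight parasagittal cut can sever inputs while still giving convincing responses.

Split the brain at the midline and glue each half, medial face down, to a ramp of about 26°, with the dorsal edge downhill. Cut at 300 µm and take the slice with the most RA and incoming fibers. Stimulate about 1 mm dorsal to RA, recording at −70 mV with fast inhibition blocked.

Evidence for this angle is thin, so begin with pilot birds, cutting one hemisphere flat and the other tilted. Larger maximal currents with similar single-fiber currents mean more inputs survived. If you gain nothing, check the tilt direction and try nearby angles. Then fix the geometry for both ages, since unequal preservation can imitate pruning.

Measure single-fiber currents from successes at 25–75% failures, and accept a maximum only when tripling the stimulus adds nothing. Divide each maximum by that age's mean single-fiber current, and report the count as a lower bound.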